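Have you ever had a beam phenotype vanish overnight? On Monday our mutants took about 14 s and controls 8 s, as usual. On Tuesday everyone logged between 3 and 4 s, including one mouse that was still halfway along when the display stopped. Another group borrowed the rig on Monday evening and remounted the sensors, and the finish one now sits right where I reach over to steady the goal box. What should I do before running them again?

Your hand is almost certainly tripping the finish sensor. A timer that stops with the mouse halfway along has detected something else, and a habitual reach would explain why everyone scored 3 to 4 s.

Confirm it with the beam empty by starting the timer and steadying the box as usual. If the timer stops, move the sensor back out of your reach and clamp the box so it doesn't need holding. If it doesn't, tap the rig and check for loose mounts, poor alignment or changed timer settings. Either way, measure the distance between the sensors and restore the original spacing and height, or your new times won't be comparable with the old ones.

Next, pass a dummy mouse along at a few speeds, then run a couple of spare mice, checking the display against video. If they still disagree, time the experiment from video using the original start and finish lines.

Exclude all of Tuesday's times as an equipment fault and note why, though you can rescore any footage you have. Rerun both groups at the usual time of day, bearing in mind that the extra practice may make them slightly faster. There's no reason here to think the phenotype has gone. Before anyone borrows the rig again, mark the sensor positions and tape a photo of the setup to it.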